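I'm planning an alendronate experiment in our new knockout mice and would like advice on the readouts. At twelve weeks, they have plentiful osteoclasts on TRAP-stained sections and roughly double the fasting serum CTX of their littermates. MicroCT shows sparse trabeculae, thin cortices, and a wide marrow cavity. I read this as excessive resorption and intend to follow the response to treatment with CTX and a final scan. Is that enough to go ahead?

Yes, go ahead. High CTX becomes misleading when a mouse has dense bones full of osteoclasts, where a large population of poorly working cells may still produce a strong serum signal. That picture calls for testing resorption in culture. Your mice have too little bone and an open marrow cavity, so the scan, histology, and serum all agree with increased resorption. You do not need osteoclast cultures before treating.

Randomize knockouts to alendronate or vehicle, balancing sex and litter, and include wild-type littermates as a reference. Choose group sizes from the variability of your primary outcome, for which trabecular bone volume fraction is a sensible choice.

Bleed at baseline and at fixed points during dosing. Keep the fasting period and time of day constant, because both affect CTX, and spread the groups across ELISA plates. Compare treated and vehicle animals with adjustment for baseline CTX, and analyze the final scans blind.

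A fall in CTX together with more bone than in vehicle-treated knockouts can be read in the usual way, as successful suppression of resorption.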